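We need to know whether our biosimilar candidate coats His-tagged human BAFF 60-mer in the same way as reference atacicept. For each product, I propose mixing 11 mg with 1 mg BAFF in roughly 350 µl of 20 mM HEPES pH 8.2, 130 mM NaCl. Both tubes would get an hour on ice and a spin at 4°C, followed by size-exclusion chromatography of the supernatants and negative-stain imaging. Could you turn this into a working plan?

Keep the pellets from both spins, and redissolve them in buffer at room temperature. Under your conditions, reference atacicept and BAFF precipitate heavily in the cold, leaving little or no complex in the supernatant. The precipitate clears on warming and is usable. Comparing only supernatants could make the products look identical simply because both traces show free drug.

1. Test a small portion of the candidate mixture first, since it need not match the reference. Give it an hour on ice beside each protein alone, then warm it undiluted. If a lone protein precipitates, correct its buffer or concentration. If the mixture never clouds, take that arm's complex from the supernatant. If it clouds and then clears, treat it like the reference. If it remains cloudy, try dilution or more candidate.
2. Prepare the full mixtures as proposed, with receptor near 30 mg/ml and BAFF near 3 mg/ml. Incubate for an hour on ice and centrifuge at 4°C.
3. Transfer the supernatants to labeled tubes and retain them until both complexes are accounted for.
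4. Dissolve the pellets in equal volumes of your HEPES buffer at room temperature. Do not return them to the ice bucket, where the precipitate will form again.
5. Run each sample on a Superdex 200 Increase 10/30 in that buffer, at 0.6 ml/min and room temperature. Collect the early peak ahead of the unbound product. Recovery by this route has not been quantified, so do not read peak area as binding strength.
6. Bring each peak to 20 µg/ml, apply 2.5 µl to a grid and stain with 2% (w/v) uranyl formate. Include BAFF alone, as you need the images to tell single complexes from aggregates.

Expect intact reference particles near 340 Å and uncoated BAFF near 220 Å. Judge the candidate by how closely its particles match the reference in diameter, integrity and coating.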